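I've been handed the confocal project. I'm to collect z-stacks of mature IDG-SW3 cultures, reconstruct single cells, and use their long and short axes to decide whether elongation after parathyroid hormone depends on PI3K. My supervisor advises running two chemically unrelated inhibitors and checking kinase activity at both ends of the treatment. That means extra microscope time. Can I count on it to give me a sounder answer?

Yes. It exposes a result that depends on the drug, and I should expect one here, because LY294002 stops these cells elongating while wortmannin doesn't. Measuring in three dimensions won't change that. The activity check also keeps me from mistaking failed inhibition for a dispensable kinase.

I'll book time for both drugs, top up the wortmannin, and collect sister cultures for early and late phospho-Akt. Any recovery of that signal means redoing the dosing. Once it stays suppressed, two blocks will let me call PI3K required, while a block by LY294002 alone will send me looking for an off-target.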